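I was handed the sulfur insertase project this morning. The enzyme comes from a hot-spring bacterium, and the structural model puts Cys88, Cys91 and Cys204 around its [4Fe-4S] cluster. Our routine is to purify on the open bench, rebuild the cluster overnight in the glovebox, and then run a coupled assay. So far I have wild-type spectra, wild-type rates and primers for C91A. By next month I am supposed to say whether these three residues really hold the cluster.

I can't count on C91A being dead. Reconstitution might refill the weakened site, giving an almost normal spectrum and perhaps two-thirds of the activity, and I could wrongly dismiss a real ligand. So I'll scan straight after purification, with air exposure matched, and divide each variant's A410/A280 by wild type's. Then I'll repeat that after identical reconstitution and desalting. Not every enzyme is so tolerant, and this comparison will tell me about ours. I also need all singles, all doubles and the triple, looking for progressive loss. The triple is my candidate negative control.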